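A fly that sleeps more while certain neurons are activated, and less afterwards, appears to have slept off its need for rest. Yet the two phases can depend on different cells. The supposedly brain-specific genetic driver also labels the nerve cord, which probably produces the later drop.

Smooth muscle actin invites a similar error. It marks activated fibroblasts in injured mammalian hearts, but in resected zebrafish hearts treated with a metalloproteinase inhibitor, the additional positive cells lack a fibroblast reporter. In both cases, a label's reputation causes one population to receive credit for another.

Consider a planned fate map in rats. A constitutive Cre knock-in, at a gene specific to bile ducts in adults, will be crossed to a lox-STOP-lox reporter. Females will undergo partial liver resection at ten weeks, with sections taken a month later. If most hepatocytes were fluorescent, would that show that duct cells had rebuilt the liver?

The inference extends a marker's exclusivity from one age to a whole lifetime. Wherever the survey stops, other expressing cells may begin. The adult liver stands for the setting where the label earned its name, and the embryo for the overlooked nerve cord. If the gene fires early, hepatocytes could be fluorescent before surgery, inflating the apparent contribution of ducts. Co-staining, which helps in the fish, would not help here, since it cannot date a recombination.

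This rat locus may be clean, but mouse BCMA shows the risk. Its direct reporter marks only antibody-secreting cells in adults, while its constitutive Cre marks the whole body, probably owing to a pulse in 4- to 8-cell embryos. Inspect available transcriptomes separately for each stage from oocyte through early post-implantation, continuing even if blastocysts are negative. Then examine uninjured liver, blood and other organs in the first reporter litter, alongside Cre-negative littermates. If labeling is already broad, consider CreERT2 induced in adults before surgery, validated with uninduced controls.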